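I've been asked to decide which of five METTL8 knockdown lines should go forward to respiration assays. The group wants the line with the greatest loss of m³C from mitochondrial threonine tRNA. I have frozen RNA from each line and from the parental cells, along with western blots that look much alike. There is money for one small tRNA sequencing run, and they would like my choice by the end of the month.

My ranking will rest on mismatch rates at position 32, so I need plenty of cDNAs that cross the methylated base and record it. My instinct says HIV-1 RT because it is inaccurate, or RT-1306 because it handles m¹A. But neither property establishes anything about m³C. ProtoScript II, M-MuLV parentage notwithstanding, should lose fewer molecules to stalling than HIV-1 RT and give marginally more mutations than both.

I'll therefore use it in the manufacturer's buffer with 1 mM dNTPs and 10 mM DTT, allowing one hour at 42 °C and 16 more at 35 °C. Its edge is known from just one sequence context and might vanish against better-buffered HIV enzymes. A synthetic m³C spike-in will show me how well it reads through in each library, provided I ligate the second adapter to the cDNA to keep the stops.

For each line, I'll divide non-C calls by coverage. I expect most parental reads to be mutated, chiefly to T, and an AlkB-treated aliquot to sit near zero. The line with the lowest reproducible untreated rate goes forward. Without calibration, I can report only relative loss.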